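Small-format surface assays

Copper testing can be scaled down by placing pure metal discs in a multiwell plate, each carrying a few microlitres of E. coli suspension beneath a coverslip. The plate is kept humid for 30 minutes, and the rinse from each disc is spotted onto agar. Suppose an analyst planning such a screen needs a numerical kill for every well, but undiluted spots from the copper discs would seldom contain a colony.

Small volumes carry few cells, and a more concentrated suspension can make up the shortfall. Avoiding it on the assumption that crowded cells exhaust the copper may sacrifice useful range. On metallic copper coupons, wet films of E. coli show no discernible fall in 30-minute log reduction over roughly 10^5 to 10^9 cfu/mL. Experience differs between laboratories, so confirm this in the miniature format.

Prepare the normal density and a higher one, such as 2 × 10^8 cfu/mL, from the same replicate cultures. Preserve the growth method, since liquid culture produces cells that survive copper better than those from agar. Load both densities on one plate, with inert discs for each. Because killing increases with time, stop all wells after the same interval, early enough for both densities to give countable spots.

Compute R = log10(inert count / copper count). Should R move by more than replicates scatter, the densities are not interchangeable. When it holds, run the screen at the higher concentration and state that concentration with the results.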